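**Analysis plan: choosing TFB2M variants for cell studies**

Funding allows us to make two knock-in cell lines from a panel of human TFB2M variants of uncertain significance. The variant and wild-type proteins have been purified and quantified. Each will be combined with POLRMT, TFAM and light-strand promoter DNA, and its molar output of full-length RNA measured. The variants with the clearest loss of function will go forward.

The selection is sound only if low output reflects the protein. All reactions will therefore be initiated with the RNA trinucleotide spanning +1 to +3, bearing a labeled 5′ phosphate. It primes accurately and productively even though its bases are all alike.

Two plausible alternatives are excluded. The dinucleotide is prone to slippage and to premature addition of the +4 nucleotide, which ends the chain. The +2 to +4 trimer is used poorly despite its distinctive last base. Normalizing to wild type might not remove these losses, since we cannot assume that they affect every variant equally.

Support for this preference is only qualitative. We will first confirm with wild type that our primer resists laddering when given only the repeated nucleotide, gains one base when given only the +4 nucleotide, and reaches full length with all four.

We will then fix primer at its plateau, TFAM at its optimum and sampling within the linear phase. Primed yield will be calculated as total primer concentration × run-off counts ÷ whole-lane counts, with free primer included. The two variants with the lowest reproducible yield per template will advance.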